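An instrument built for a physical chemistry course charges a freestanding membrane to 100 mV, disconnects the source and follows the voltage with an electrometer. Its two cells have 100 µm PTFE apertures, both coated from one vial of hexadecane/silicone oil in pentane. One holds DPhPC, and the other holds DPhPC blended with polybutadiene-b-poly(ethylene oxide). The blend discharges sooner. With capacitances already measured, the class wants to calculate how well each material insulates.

The stored charge is Q = CV, and it escapes as a current GV. Hence C dV/dt = −GV, giving V(t) = V(0)exp(−t/τ) and G = C/τ, where C includes stray capacitance.

This G counts every escape route. Neglecting instrument leakage, write it as G₀ + L, where G₀ belongs to a well-sealed membrane and L depends on the combination of membrane and oil. The difference between cells is then ΔG₀ + ΔL.

Using one vial does not make ΔL zero. DPhPC works with either hexadecane or the silicone mixture, but the blend is reported to seal with the former and leak with the latter. Its quicker discharge may therefore say little about the material itself.

To minimize L in both cells, rebuild them free of silicone, coat with 4% v/v hexadecane in pentane and allow two minutes for evaporation. Form the membranes, wait five to ten minutes, confirm thinning by capacitance and refit τ. Aim for C/τ below 0.1 nS.

The size and mechanism of L are not established. Estimate it by repeating each composition with each coating several times, looking for an increase peculiar to the blend with silicone.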